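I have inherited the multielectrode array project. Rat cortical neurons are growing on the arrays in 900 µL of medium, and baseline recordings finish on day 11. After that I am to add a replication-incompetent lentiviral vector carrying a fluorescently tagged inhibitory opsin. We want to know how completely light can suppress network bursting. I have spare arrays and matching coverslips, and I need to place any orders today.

Silencing depends on reaching most neurons. By day 11, mine will have a hyaluronan-rich coat that seems to obstruct lentivirus, so vector alone would miss cells that could have expressed the opsin. Polybrene is toxic to neurons. I will order bovine testicular hyaluronidase, which improves coverage at 10–30 U/mL without detectably adding to cell death.

That morning I will dissolve it in complete medium at 90 U/mL. Each array keeps 600 µL of conditioned medium, less the vector volume, and receives 300 µL of warm enzyme followed by vector. That makes 30 U/mL, my ceiling, since much more kills cells. Both stay on for at least 48 hours.

A week after dosing, I will count tagged cells among NeuN-positive cells on identically treated coverslips. Others get propidium iodide and Hoechst after three and seven days, because the supporting evidence is slim.

Hyaluronan also influences synapses, so the spare arrays will compare bursting with and without enzyme. If it shifts, I will reduce or drop the enzyme for every group.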